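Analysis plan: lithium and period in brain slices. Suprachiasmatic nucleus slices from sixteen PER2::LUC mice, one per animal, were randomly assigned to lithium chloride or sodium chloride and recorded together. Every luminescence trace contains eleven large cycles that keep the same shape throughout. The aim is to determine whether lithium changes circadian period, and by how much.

The usual first choice is a damped cosine fit to each trace, and we will use it. Relying on one estimator becomes risky when there are only a few shallow cycles of changing shape, because fits, peaks, troughs, and crossings can then give opposite treatment effects. These slices provide eleven strong, uniform cycles, so their landmarks advance together. We will therefore detrend, fit one period per slice, inspect the residuals, and compare groups with Welch's t-test, reporting the difference in hours with its 95% confidence interval.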